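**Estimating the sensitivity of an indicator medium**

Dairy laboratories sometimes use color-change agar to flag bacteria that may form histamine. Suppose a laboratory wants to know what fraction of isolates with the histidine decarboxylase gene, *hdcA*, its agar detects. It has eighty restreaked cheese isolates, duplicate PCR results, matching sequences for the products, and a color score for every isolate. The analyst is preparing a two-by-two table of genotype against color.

Sensitivity is the number of agar-positive carriers divided by the number of all carriers, so the denominator must be established first. PCR also responds to stray template at a thousandth or even a millionth of a carrier's level. Such template can amplify repeatedly, sequence correctly and persist after restreaking. The agar would then be blamed for missing isolates that never had the gene.

Measure *hdcA* and a single-copy chromosomal gene in every PCR-positive isolate by replicate qPCR, keeping DNA input equal. Include carrier, noncarrier and extraction-blank controls, and examine melting curves. For each assay, fit quantified standards to Cq = a + b × log10(copies), then convert sample readings using copies = 10^((Cq − a)/b). Divide target copies by reference copies.

Isolates with roughly one or more copies per genome enter the denominator. Those near 0.001 or below are listed separately as trace signals. Resolve intermediate ratios by testing several colonies. These guides have a narrow evidence base, so confirm representative and uncertain assignments by genome sequencing before completing the table.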